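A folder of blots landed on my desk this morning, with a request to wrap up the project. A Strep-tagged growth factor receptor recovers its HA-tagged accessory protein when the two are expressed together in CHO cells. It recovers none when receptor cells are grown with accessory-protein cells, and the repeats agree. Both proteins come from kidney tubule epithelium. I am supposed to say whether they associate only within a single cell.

I should first co-culture cells carrying receptor plus Myc-tagged accessory protein with cells carrying only the HA version, pull down the receptor, and probe for HA. Only neighbours can supply that tag. The receptor may need accessory protein in its own membrane to catch theirs, and every existing repeat left it out.

I will rerun the old mix alongside, comparing HA per recovered receptor. A real signal must exceed both empty-vector neighbours and lysates combined afterwards, and vanish without receptor. This behaviour has little documentation, but until I test it, I cannot call the association confined to one cell.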